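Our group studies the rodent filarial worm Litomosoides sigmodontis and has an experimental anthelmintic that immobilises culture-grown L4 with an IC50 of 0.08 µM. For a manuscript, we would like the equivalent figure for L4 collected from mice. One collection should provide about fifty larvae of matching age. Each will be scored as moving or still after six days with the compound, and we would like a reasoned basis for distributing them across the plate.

Carry the series up to 300–1,000 times the cultured IC50, here 24–80 µM, if the compound dissolves that far.

The reason starts with what is counted. A larva is scored as still when the drug overcomes its tolerance, and tolerance can depend on how it developed. Heartworm L4 in culture keep moving although stunted, and their host-reared counterparts can need over a hundredfold more moxidectin. Frailty is the probable cause. The evidence is sparse even for heartworm, so for your species and compound the shift must be measured.

Describe the percentage immotile at concentration C by bottom + (top − bottom) × C/(IC50 + C). Rearranging shows that reaching a fraction f of the full effect requires C = IC50 × f/(1 − f). An 80% effect thus needs four times the true IC50. If rearing raised yours a hundredfold, to 8 µM, you would need 32 µM. A conventional top dose of 0.8 µM would give about 9%, which is less than one larva in seven. The procedure follows from this.

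1. Assign seven larvae each to vehicle and 0.08, 0.8, 2.4, 8, 24 and 80 µM. The lowest dose covers the possibility that sensitivity is unchanged.
2. Check the highest doses in complete medium beforehand, omitting any that precipitate. Give controls the highest solvent level and state concentrations as nominal.
3. Test cultured larvae of the same age and strain concurrently, over their usual range. Compare length and moulting to see whether development differs.
4. Fit the day-six scores, checking for observations on both sides of 50%. If all fall below, report the IC50 as above the highest usable dose. If all exceed it, repeat with lower doses. Without an upper plateau, call the estimate approximate.
5. Divide the host-reared IC50 by the cultured one to obtain your shift. A large value does not itself predict failure in animals.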